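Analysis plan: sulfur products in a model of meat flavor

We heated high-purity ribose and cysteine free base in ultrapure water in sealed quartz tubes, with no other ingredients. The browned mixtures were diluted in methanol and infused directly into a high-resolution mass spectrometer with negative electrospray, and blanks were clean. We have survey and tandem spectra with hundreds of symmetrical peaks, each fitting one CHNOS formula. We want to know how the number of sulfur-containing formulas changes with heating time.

In natural mixtures, a symmetrical peak with one CHNOS formula can conceal unresolved ions containing phosphorus, chlorine or fluorine. Such samples call for matching measured precursor-to-product mass differences against losses containing those elements before any fragments are filtered out. Our reaction contains only ribose, cysteine and water, so C, H, N, O and S cover every product it can form. We will therefore assign formulas with those five elements, annotate fragments as subformulas in the usual way, and count sulfur-containing formulas at each heating time. Each formula may still represent several isomers.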